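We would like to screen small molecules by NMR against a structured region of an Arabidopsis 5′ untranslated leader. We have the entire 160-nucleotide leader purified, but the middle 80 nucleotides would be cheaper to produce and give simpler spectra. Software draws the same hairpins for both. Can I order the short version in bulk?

Make a small batch first and compare its imino proton spectrum, a readout of base pairing, with the whole leader's under matched screening conditions. Require retained core peaks and no newcomers. In magnesium-free mouse AS-Uchl1 inverted SINE B2 RNA, one 3′ nucleotide separates a native core from one giving non-native signals, and some longer fragments fail too. Should your leader share that sensitivity, you could screen the wrong fold. If the spectra disagree, exclude dimers, then shift each end independently, continuing through failures, and confirm against the leader by 2D NOESY. If they agree, place the order.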